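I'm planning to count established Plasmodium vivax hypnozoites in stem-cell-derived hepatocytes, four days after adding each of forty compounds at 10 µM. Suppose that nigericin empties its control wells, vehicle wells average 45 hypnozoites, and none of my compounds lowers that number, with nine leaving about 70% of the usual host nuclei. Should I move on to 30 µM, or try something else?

Reply: Many would doubt that these cells can clear hypnozoites at all, but your nigericin wells would answer that.

What concerns me is that the compounds also act on the cells that deliver your readout. If treatment changes how cells handle the aftermath of an event, the measurement can stop tracking it. Soil given sugar can give off less carbon dioxide from its own organic matter while releasing more nitrogen, possibly because microbes switch fuels as decomposition continues.

Your equivalent of that gas is the disappearance of damaged parasites. The nine toxic compounds could be blocking it, so you'd underestimate them, and tripling the dose could make matters worse.

In primary hepatocytes, counts often rebound at toxic doses, apparently because clearance needs a healthy host, and selective compounds can look inactive at 10 µM. That is only a suspicion in your cells, so test it by going down. Rerun all nine at 1 and 0.1 µM, with nuclei counts. Masked activity should appear as fewer hypnozoites in an undamaged monolayer. Most will probably prove nonselective, but take any that pass through about twelve threefold dilutions in duplicate, requiring reproducible inhibition without nuclei loss.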